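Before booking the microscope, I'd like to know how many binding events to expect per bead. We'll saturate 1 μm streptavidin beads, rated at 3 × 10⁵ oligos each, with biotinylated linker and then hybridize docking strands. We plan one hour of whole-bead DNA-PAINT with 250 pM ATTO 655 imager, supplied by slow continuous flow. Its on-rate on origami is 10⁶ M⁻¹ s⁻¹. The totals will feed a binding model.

People tend to worry about bleaching over an hour, but your flow keeps bringing fresh dye.

I would question the rating instead. It describes how many molecules a surface can hold, while your signal depends on how many end up complete and within a probe's reach. When a coating is packed first and assembled afterwards, one is a poor guide to the other.

Your settings give 0.9 events per usable site. Multiplying by the rating predicts 270,000 events, which is likely to be a vast overestimate. You might then write off a normal preparation, or fit your model with far too many sites.

Expect something like 100 to 1,000 events. Beads made this way can have only hundreds of accessible sites, about a thousandth of their rating. Crowding may keep docking strands from linkers, or imagers from docking strands, but neither idea has been tested. The range also comes from a single product, so get your own number.

Keep your settings, use 100 ms frames, and collect the full bead with HILO and an astigmatic lens. Merge consecutive localizations into events. Dividing by 0.9 gives a rough site count. For the final one, simulate beads of varying site number with your imager's on- and off-rates, and find which number reproduces each bead's total. Check that the first half hour gives the same answer. Then give the model these origami-equivalent counts along with that same on-rate.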